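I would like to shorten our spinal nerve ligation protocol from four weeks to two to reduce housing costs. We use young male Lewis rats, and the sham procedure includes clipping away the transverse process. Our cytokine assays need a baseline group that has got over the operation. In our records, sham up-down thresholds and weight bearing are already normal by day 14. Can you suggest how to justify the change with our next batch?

The usual justification is the one in your records, but it leaves responses to already painful forces untested. Shams can still be hyperalgesic at two weeks with normal thresholds and loading. Support for this is limited and mixed, so find out whether it holds in your strain.

Run sham, ligated and age-matched naive rats at baseline, day 14 and day 28. Work upward from 0.008 to 100 g on each hind paw, giving five presses per filament at least five seconds apart. Assign 0 for no reaction, 1 for contraction alone, 2 for withdrawal, 3 for shifting the body away and 4 for licking or biting.

Interpolate the baseline force giving a mean of 1.2. From that fixed force to 100 g, compute the area under max(mean score − 1.2, 0), then subtract the baseline area. Ligated paws should show a clear rise.

Shorten the protocol only if the day-14 confidence interval for sham minus naive change excludes a meaningful operated-side excess, given naive retest scatter. Otherwise keep four weeks and confirm recovery there.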